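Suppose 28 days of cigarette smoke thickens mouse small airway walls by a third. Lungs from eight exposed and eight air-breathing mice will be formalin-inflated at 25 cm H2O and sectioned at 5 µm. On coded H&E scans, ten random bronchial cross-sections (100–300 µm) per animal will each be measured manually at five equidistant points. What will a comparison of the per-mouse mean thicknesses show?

An airway wall is uneven, so five manual measurements could misjudge a single profile. However, equidistant points fall on thick and thin stretches without favouring either, and ten random airways give 50 measurements per mouse, which averages out much of that error. To create a false difference, the error would have to push the two groups differently. The scans are coded, so the observer's habits in placing the calipers apply to both, and inflation pressure, section thickness and airway size range are also shared.

What remains is mainly variation between animals. If per-mouse means vary by roughly 10 to 15 percent, a 33 percent increase is about two to three standard deviations. With eight mice per group, the standard error of the difference would be roughly 5 to 8 percent of the control mean, well below the effect.

The comparison should show walls about a third thicker in the smoke-exposed mice, with little overlap between groups and very probably a statistically significant difference.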